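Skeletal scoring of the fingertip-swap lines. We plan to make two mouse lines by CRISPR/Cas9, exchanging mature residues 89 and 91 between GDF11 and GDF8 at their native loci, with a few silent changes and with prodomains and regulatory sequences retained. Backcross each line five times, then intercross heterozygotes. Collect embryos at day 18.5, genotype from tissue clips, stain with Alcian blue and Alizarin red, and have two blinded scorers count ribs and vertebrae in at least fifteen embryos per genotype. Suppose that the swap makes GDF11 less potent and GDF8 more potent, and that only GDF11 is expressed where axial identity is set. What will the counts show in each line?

Each altered ligand is still made from its own locus and with its own prodomain, so it should appear in its usual tissues. The weakened GDF11 reaches the cells setting axial identity and delays their switch to posterior fates. The strengthened GDF8 is made elsewhere, chiefly in developing muscle, and is largely secreted in latent form, so little active ligand is likely to reach those cells in time.

The substitutions or silent changes could alter protein abundance. To overturn the prediction, though, GDF11 output would have to rise enough to offset its lost potency, which is unlikely with its regulatory sequences retained. Lower output would only strengthen the phenotype. Abundance matters for attributing the effect solely to potency, but circulating levels say little about this local, early signal.

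At staining, a small extra rib may still be cartilage, so count blue elements as well as red ones.

Expect anterior transformations in the Gdf11 homozygotes, most likely fourteen thoracic vertebrae and rib pairs instead of thirteen, and much milder than in a null. The exact number and penetrance depend on how much potency is lost, and heterozygotes should be normal or nearly so. All genotypes in the Gdf8 line should have normal counts, with seven cervical, thirteen thoracic and usually six lumbar vertebrae.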